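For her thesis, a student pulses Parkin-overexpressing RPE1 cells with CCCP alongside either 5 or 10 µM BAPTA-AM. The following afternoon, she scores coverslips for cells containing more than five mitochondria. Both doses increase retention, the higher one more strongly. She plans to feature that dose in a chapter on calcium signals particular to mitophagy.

**1. What else could explain the stronger retention?**

At 10 µM, BAPTA-AM can disable general autophagy, sparing mitochondria nonspecifically.

**2. Which measurement would reveal this?**

Blot vehicle and both doses, ± CCCP, with and without two hours of 200 nM bafilomycin A1. The increase in loading-normalized LC3-II caused by bafilomycin is the flux.

**3. Which dose belongs in her argument?**

She needs one that hinders clearance while leaving flux near vehicle levels. That is probably 5 µM, but the evidence is slim, so her own blots must confirm it.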